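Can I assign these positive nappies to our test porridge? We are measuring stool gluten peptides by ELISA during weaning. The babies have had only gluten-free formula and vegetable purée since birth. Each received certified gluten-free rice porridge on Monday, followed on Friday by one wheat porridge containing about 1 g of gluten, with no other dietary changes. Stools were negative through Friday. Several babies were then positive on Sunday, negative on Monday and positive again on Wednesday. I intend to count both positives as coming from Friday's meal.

Patterns like this arise because some gluten peptides resist digestion and leave the gut intermittently, possibly through retention or uneven distribution in stool. One meal can therefore produce positives separated by negatives.

That becomes an attribution problem when an earlier gram-scale dose, or an ordinary gluten-containing diet, could still be contributing. In adults, such gluten can resurface after a week or more at levels resembling a new small exposure, even after several negative days. A positive within the excretion windows of both exposures cannot confidently be credited to the later one.

Your babies had never eaten gluten before Friday, and the rice porridge was gluten-free. There is no earlier dose to carry over, so go ahead and assign both positives to the wheat porridge, with your usual check of the feeding records.

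Count each baby with any positive after that meal once, divide by the number sampled, and report collection times measured from the meal. Describe the timing as you observed it, since infants may differ from adults.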